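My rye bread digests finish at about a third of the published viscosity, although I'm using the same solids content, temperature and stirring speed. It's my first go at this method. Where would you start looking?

I would start with the enzymes, especially the amylase step. Starch contributes much of a bread digest's viscosity, and a little extra hydrolysis can easily cause a threefold drop. Check that you matched activity units and their definition, rather than milligrams, and keep the oral step to the exact stated time. Bread buffers acid, so recheck pH after mixing, since amylase can keep working above about pH 4.

Next, check what was actually measured. Whole digest and supernatant give very different values, and the same rpm with a different paddle, a baffled cup or another instrument is a different shear rate. Confirm too that the published solids figure means dry matter after all additions, and that crust removal and grinding match.

If you run chewed bread in a Rapid Visco Analyser, look for a lump riding around on the paddle. If there is one, keep the standard paddle and add three thin vertical wall baffles for it to break against, leaving about 1 mm clearance. Readings could shift either way and are then only comparative.

The bread itself is the other likely cause. Rye's soluble arabinoxylan and beta-glucan vary with flour and are degraded by fermentation or added xylanase, so your value could be right for your loaf.

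To separate these, run your usual digest alongside one without enzymes and one acidified before the amylase goes in. If early acidification restores much of the viscosity, tighten the dose, timing and pH. If only the enzyme-free run is high, suspect the later enzymes, including side activities in crude preparations. If all three are low, check a viscosity standard in an unmodified cup, then try another rye bread. Should the standard pass and your replicates agree, compare samples against your own reference bread.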